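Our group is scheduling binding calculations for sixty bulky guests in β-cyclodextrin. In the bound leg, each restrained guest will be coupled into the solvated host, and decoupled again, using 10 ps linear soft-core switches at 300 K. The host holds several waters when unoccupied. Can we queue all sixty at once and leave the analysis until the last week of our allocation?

Your timetable assumes that one occupant can replace another within the switch. Where departure is slower than the imposed change, the first occupant is compressed and then released suddenly, wasting work. The waters in your host may well do this as the guest appears. Insertion work would run high, forward estimates would understate the bound leg's favourability, and you would discover poor overlap too late to rerun.

Reserve the first week for testing enveloping distribution sampling alongside soft-core. With negative s and a shifting offset, it couples delayed configurations more strongly. This opens cavities earlier in bulk water, but the benefit inside a host needs checking.

For your largest guests, record ΔU, coupled minus decoupled energy, in the equilibrated decoupled (A) and coupled (B) states. From its means μ and standard deviations σ, build E(λ) = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Keep E's change in the work and add E(1) to the Bennett estimate. Compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 with a linear pilot, then queue the less dissipative path, lengthening it if overlap remains slight.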